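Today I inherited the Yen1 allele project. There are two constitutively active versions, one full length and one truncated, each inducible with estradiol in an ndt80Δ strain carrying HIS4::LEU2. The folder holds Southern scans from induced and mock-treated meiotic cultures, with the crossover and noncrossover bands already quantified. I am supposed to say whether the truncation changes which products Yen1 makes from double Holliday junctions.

Ordinarily I would subtract the mock from the induced culture, but that assumes both make the same background noncrossovers. Breaks continue during ndt80Δ arrest, and Yen1 probably intercepts young intermediates that would have become noncrossovers anyway. Subtraction would then remove too much, and both alleles could look crossover-specific without being so.

I therefore need new cultures with a stationary background. I'll put both alleles into a REC104-FRB anchor-away strain and leave meiosis alone until 80–85% of cells show full Zip1 synapsis, around seven hours. Then 1 µg/mL rapamycin will shut off breakage. About an hour later I'll sample, induce with 4 µM β-estradiol and follow the cells to twelve hours.

My pilot must show that junctions and both products level off with rapamycin alone, while noncrossovers keep climbing without it. Otherwise I'll check depletion and wait longer.

For each allele, I'll divide crossovers gained since induction by noncrossovers gained in that same flask. About one means no bias. With a single hotspot, I can only claim a large difference between alleles.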